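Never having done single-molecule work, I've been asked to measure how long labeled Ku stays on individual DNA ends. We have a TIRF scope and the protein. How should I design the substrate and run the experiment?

I'd use a 60 to 100 bp duplex with one free blunt end, and biotin plus a spectrally distinct dye at the other. Tether it at roughly 20 pM to streptavidin on a PEG/biotin-PEG coverslip. Ku threads onto ends, so this leaves one way on and off.

Locate the DNAs, add about 1 nM Ku for five minutes, then wash and image in buffer containing 100 to 150 mM salt, BSA, Trolox and an oxygen scavenger. Ku can stay many minutes or longer, so start with one 100 ms exposure every 10 to 30 seconds for an hour, using autofocus.

Fit the fraction remaining over time for a few hundred molecules. Repeat at another imaging interval to separate departure from bleaching, and include controls without DNA and with both ends blocked.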